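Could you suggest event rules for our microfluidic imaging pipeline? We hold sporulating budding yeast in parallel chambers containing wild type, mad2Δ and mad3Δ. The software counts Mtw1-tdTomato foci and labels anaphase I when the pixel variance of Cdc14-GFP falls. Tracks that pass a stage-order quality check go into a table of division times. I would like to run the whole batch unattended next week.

Change the green reporter before you run it. The variance drop detects Cdc14 release, which in mad2Δ, as in mad1Δ, often comes ahead of kinetochore splitting. Your software would call anaphase prematurely, then reject the most affected tracks as errors. Wild type and mad3Δ keep the expected order, so they would give no warning.

1. Load strains with Rec8-GFP and Mtw1-tdTomato.
2. Have the software detect scattered kinetochores regrouping, that group dividing in two, and the start of a sharp, lasting fall in nuclear Rec8. These mark prophase exit, metaphase I entry and anaphase I onset.
3. Tune the Rec8 threshold against poleward movement in pilot tracks of every genotype, then lock one rule. Do not require zero signal, because Rec8 around centromeres survives until meiosis II.
4. Export both intervals as well as their sum. Without Mad2, reaching metaphase takes longer while metaphase itself is briefer, and the sum obscures both changes.
5. In existing Cdc14 tracks, restore cells rejected only for early release, and log release as its own event.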